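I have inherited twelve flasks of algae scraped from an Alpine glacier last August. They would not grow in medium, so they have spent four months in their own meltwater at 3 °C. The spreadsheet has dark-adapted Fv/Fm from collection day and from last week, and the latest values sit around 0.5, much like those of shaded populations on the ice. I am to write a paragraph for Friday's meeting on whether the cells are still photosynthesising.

I cannot answer from that column. Fv/Fm gives the potential efficiency of whichever photosystem II units still fluoresce, and stored algae can hold a value near 0.5 with no measurable electron transport. I need a rapid light curve before Friday.

I will dark-adapt each sample for ten minutes, record Fv/Fm, and apply nine 20-second light steps, reaching about 3,500 µmol photons m⁻² s⁻¹ for these dark cells. At each irradiance E, the fluorescence before and during a saturating pulse gives Y = (Fm′ − F)/Fm′, and relative transport is rETR = 0.5 × Y × E. Given a response, I will fit rETR = E/(aE² + bE + c) and report rETRmax = 1/(b + 2√(ac)), noting that I have no starting curve for comparison.

If nothing registers, I will check the instrument with filtered meltwater and active algae, then write "transport undetectable". That would leave dormancy possible.

Should the fluorometer be booked all week, my paragraph will say only that variable fluorescence persists, which does not establish active photosynthesis.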